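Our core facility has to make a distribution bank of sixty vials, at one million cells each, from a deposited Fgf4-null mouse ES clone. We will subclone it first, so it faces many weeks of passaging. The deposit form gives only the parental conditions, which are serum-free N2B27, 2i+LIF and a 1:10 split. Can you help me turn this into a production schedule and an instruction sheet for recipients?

Change the medium before setting dates. Fgf4-null cells may grow acceptably at first in serum-free 2i+LIF and then become severely slow, even though the medium already inhibits MEK. Repeated 1:10 splits could then dilute your stock away.

Subclone and expand on fibronectin with 10% fetal bovine serum added to the usual 2i+LIF (1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF). Freeze a small reserve early.

Divide cells recovered by cells plated to get F, and never split beyond 1:F. With three passages remaining, you need at least sixty million divided by F³. An F of 4, for example, would require about 940,000 cells. Use recent counts, because even serum may not give parental growth.

Tell recipients to maintain the line in this medium and to take the serum out at least one day before experiments, as its signals can obscure the cells' own.

The evidence is limited to one laboratory's subclones. Track cumulative doublings against the parent, and check any decline in sister wells with and without serum.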